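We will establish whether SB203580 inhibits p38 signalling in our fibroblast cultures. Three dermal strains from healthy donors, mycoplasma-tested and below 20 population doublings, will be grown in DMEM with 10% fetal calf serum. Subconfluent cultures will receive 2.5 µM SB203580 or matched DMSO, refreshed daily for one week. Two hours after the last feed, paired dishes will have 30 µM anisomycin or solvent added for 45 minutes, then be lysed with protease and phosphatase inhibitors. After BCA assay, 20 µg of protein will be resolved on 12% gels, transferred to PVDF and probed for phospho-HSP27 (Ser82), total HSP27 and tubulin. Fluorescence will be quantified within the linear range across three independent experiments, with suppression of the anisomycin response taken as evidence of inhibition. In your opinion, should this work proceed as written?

Phosphorylation of HSP27 at Ser82 mainly reports the activity of MK2, a kinase activated by p38. That suits SB203580, which occupies the ATP site of p38α and p38β and can block their output without preventing their own phosphorylation. If the drug were ineffective, anisomycin should raise phospho-HSP27 similarly in treated and DMSO cultures.

Other kinases, including protein kinase D, can phosphorylate Ser82, and anisomycin also activates JNK. However, the acute HSP27 response to anisomycin is expected to run largely through p38, and the paired solvent dishes reveal the background in serum. A bypass would tend to leave residual signal rather than imitate inhibition. SB203580 has other targets, but 2.5 µM is a moderate cellular concentration, and the claim concerns inhibition of this pathway rather than exclusive selectivity.

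A weaker band could also arise if a week of treatment reduced HSP27 abundance or changed cell growth. Total HSP27 distinguishes loss of protein from loss of phosphorylation, while equal loading, tubulin and linear fluorescence detection support that comparison. Anisomycin blocks translation, but 45 minutes is too short to deplete much of this stable protein. Inactive anisomycin or loss of phosphate during lysis would be exposed by a missing response in the DMSO dishes. Senescence could raise basal p38 activity and narrow the response, although young, subconfluent cultures make that unlikely.

Real inhibition could be hidden if this reversible drug were washed away or exhausted before stimulation. Here it is refreshed daily, and anisomycin is added two hours after the last feed with no intervening wash, so the inhibitor remains present throughout the challenge. The result will describe inhibition at that point, without establishing its depth over the entire feeding interval, which the stated aim does not require.

The work should proceed as written. The risk of a misleading result appears low, and a reduced anisomycin response in phospho-HSP27 relative to total HSP27 can be read with high confidence as inhibition of p38 signalling in these cultures.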